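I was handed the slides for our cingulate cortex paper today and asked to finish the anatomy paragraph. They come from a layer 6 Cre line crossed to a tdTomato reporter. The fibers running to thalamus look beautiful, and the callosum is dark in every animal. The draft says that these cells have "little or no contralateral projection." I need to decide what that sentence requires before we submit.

First I need a strong Cre-dependent GFP virus in just one hemisphere, with some large injections. After three to four weeks, I'll search serial sections of the opposite cingulate cortex as well as the callosum, since branches can show without a visible crossing. Those thalamic fibers only prove that I can see bundles. Scattered axons could be too faint, and with both sides red, I can't tell arriving branches from local ones. I don't know whether our line has this problem, so for now I'll write "not detected, but not excluded."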